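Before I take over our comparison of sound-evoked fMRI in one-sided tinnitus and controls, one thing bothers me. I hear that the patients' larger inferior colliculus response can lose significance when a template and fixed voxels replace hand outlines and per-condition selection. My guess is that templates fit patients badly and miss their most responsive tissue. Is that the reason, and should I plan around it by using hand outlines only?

My guess goes beyond what is known. Changing just the outline does shift the left colliculus response, and the shift appears greater in patients. But controls move as well. A template that scaled everyone down by the same fraction could give that pattern too, if patients began higher. Nobody has shown a bias against patients, or that either outline is the more accurate, so I have no grounds for dropping the template.

What I can plan around is the dependence on method, most of which probably comes from the outline. I will get tracings from someone unaware of diagnosis and run them against the template, with one statistical model and one voxel rule, the top 10% on each person's F-test of all sounds against silence. Afterwards I will freeze the outline and compare that fixed set with per-condition selection. At each stage I will judge the size and confidence interval of the group difference, since significance alone can flip on very little.

Both outlines stay in, and a firm claim will have to withstand both swaps.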